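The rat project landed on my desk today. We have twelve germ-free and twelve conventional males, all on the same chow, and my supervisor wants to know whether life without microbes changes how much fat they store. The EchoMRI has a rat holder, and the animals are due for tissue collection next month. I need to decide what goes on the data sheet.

First I should think about what is inside these animals. Germ-free rats have greatly enlarged caeca. In mice, the scanner seems to assign those contents erratically to fat, accounting for anything from a small fraction to roughly half of the reading. I cannot assume that range for rats, but equal readings might well hide leaner germ-free animals.

Could I deduct the caecum from body weight? The grams of fat would still be wrong. Could I cut it out and rescan? That can raise fat readings in conventional mice, so I would risk a second artefact.

Weighed fat pads will have to decide the question. I will record body weight and full caecal weight, then pass each coded carcass, minus its caecum, to a labmate who has seen neither. She will take interscapular brown, inguinal and visceral fat along agreed boundaries. For each pad I will fit mass = intercept + group effect + slope × caecum-free body mass.

I will also plot live scanned fat against summed pads. Germ-free points sitting higher or scattering more would suggest that rats share the problem.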